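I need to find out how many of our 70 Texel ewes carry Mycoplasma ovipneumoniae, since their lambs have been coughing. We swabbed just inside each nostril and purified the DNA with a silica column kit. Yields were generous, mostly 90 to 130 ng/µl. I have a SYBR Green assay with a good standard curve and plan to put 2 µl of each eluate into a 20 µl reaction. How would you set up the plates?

Give every extract two wells, one neat and one diluted 1:10, and accept either if it amplifies with the correct melt peak. Nasal extracts can remain so inhibitory after a column that dilution finds several times more positives. Subtract neat Cq from diluted Cq: about 3.3 is normal, while a clearly smaller value, or a signal only after dilution, points to inhibition. Stay with neat DNA only if shifts are normal and nothing is rescued. Even diluted nasal extracts can miss most carriers, so base your count on nasopharyngeal swabs, which give more target and less inhibition.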